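Many processes give their best yield at moderate strength and fall away when driven harder. Soak germinated bottle gourd seeds in Agrobacterium carrying a silencing vector, and a fairly dilute suspension gives the largest share of silenced seedlings. The denser suspension customary for leaves does much worse, possibly because it stresses the plants or provokes their defences.

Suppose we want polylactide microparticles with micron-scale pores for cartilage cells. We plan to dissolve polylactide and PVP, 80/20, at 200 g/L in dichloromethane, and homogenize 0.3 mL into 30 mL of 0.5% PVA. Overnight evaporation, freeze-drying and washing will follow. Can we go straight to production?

This plan commits to one forceful setting, and with nothing gentler beside it we could be past a peak without knowing. At 1% oil, the bath can take up essentially all the solvent, so hardening is rapid. That speed corresponds to the crowded suspension, and pore size to the share of silenced seedlings. I suspect the pores will be too fine, and that we would wrongly blame polylactide.

In its close relative PLGA, blended 80/20 with PVP, 1% gives submicron pores. Micron-scale pores appear at 2–2.5%, somewhat above dichloromethane saturation, and fade from 3%. Perhaps PVP domains need time to grow but escape if given too long. Polylactide may have a different window, so before production, compare your 0.3 mL with 0.45, 0.6, 0.75 and 0.9 mL. Measure pores by SEM, and extend the series if the largest fall at either end.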